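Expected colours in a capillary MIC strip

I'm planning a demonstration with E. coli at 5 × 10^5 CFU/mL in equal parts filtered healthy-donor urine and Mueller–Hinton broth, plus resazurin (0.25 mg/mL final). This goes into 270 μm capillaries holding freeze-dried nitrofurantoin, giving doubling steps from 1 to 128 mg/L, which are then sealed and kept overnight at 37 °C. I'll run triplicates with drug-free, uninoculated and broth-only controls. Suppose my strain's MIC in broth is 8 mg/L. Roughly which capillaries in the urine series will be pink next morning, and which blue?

Half of your medium is urine, so it carries urea, roughly 0.1 to 0.2 M after dilution, and it is worth asking whether that could shift the endpoint. E. coli grows readily at that level, especially with broth supplying nutrients, and protein denaturation generally takes molar concentrations. Urea doesn't reduce resazurin or inactivate nitrofurantoin, a drug that does its normal job in undiluted urine. The urine series should therefore track the broth series.

Expect pink at 1, 2 and 4 mg/L, where the bacteria grow and reduce resazurin to resorufin, and blue at 8, 16, 32, 64 and 128 mg/L, where growth is inhibited. The inoculated drug-free controls should be pink and the uninoculated ones blue.

MIC readings normally vary by one doubling dilution, so an individual replicate might be purple or pink at 8 mg/L, or stay blue at 4 mg/L. Your audience should see the switch from pink to blue at about 8 mg/L in both series.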